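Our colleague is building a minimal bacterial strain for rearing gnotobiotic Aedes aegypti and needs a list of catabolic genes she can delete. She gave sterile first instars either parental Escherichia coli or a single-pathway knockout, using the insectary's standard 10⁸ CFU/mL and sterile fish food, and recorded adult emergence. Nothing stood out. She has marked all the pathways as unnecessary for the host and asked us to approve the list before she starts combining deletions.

Most people would first add replicates or measure wing length to catch subtle defects. Both leave the real problem in place. So many broth-grown cells probably bring ready-made nutrients, covering for metabolites the bacteria would otherwise have to make from the food. Her list holds only for that dose.

Before deleting anything, she should run each knockout and its parent at 10³ and 10⁸ CFU/mL together, with washed cells, plated dose checks, equal food and uninoculated controls. If the parent is unreliable at 10³, she should use the lowest dose that works. She should score individually housed larvae daily for 14 days in five independent replicates, and count viable bacteria in water and fourth instars.

Then fit the binomial model `adult ~ strain * dose + (1 | replicate)` and make corrected comparisons within each dose. Fewer adults despite normal counts argue for keeping a pathway, subject to complementation. Approve a deletion only if the low-dose confidence interval excludes a meaningful loss. Masking is known only for fatty acid degradation, so this retest must decide the others.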